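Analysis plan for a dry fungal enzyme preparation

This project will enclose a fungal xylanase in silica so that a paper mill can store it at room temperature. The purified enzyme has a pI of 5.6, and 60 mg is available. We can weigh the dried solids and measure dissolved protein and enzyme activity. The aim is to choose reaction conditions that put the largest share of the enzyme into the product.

The customary first attempt would use 50 mM Tris at pH 7, with magnesium added if little solid appeared. For an acidic enzyme, however, Tris may yield virtually nothing filterable, and magnesium can bulk up the precipitate while most protein remains dissolved. We will therefore rank conditions by protein captured.

Our lead condition will be 50 mM glycine at pH 7.4, free of Tris and additives, which can capture almost all the input. Its weak buffering makes pH monitoring necessary. The comparators will be Tris alone and Tris with 20 mM calcium chloride.

Each 1 mL reaction will contain 1 mg of xylanase and receive prehydrolysed tetraethyl orthosilicate at 1:50, alongside an enzyme-free blank. One hour later, we will centrifuge at 14,500 × g, rinse with water and assay the liquids. The endpoint is 1 − (protein mass in supernatant and rinse)/(input mass).

Glycine has not been widely validated, so the measured ranking will decide what is scaled up. We will then assay the 0.7 μm filtrate to confirm retention and check that released enzyme is active.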